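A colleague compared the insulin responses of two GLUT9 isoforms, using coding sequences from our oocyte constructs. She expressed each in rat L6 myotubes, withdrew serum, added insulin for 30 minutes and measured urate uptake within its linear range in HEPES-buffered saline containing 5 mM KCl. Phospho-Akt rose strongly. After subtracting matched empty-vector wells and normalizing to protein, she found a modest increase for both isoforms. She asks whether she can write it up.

Her analysis can go forward as it is. A modest insulin effect in a potassium-containing buffer deserves suspicion when the signal passes through the endogenous receptor of a Xenopus oocyte. In those cells, as little as 2 mM K⁺ can obscure a much larger response and misorder isoforms, so treatment and uptake belong in K⁺-free isotonic medium.

Her measurements, however, were made in rat muscle cells. Their insulin receptors work well at physiological K⁺, as her phospho-Akt blot confirms, and borrowing coding sequences from oocyte constructs does not bring the oocyte's behavior along. Removing K⁺ would inhibit the sodium pump and disturb ion gradients for no good reason.

She should keep her saline and calculate treated over untreated uptake for each independent culture, using the corrected values she already has. She should then present the mean and confidence interval for each isoform, together with the basal and stimulated rates. The appropriate conclusion is the one she reached, that insulin modestly increases urate uptake through both isoforms in these cells.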